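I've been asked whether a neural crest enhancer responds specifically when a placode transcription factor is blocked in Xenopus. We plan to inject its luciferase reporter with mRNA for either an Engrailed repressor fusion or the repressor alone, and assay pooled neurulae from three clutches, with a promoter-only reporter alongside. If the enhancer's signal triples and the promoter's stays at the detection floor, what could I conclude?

Only one working enhancer is being watched. A lone readout can't distinguish a selective response from a widespread one, since both look identical from where it sits. In chick retina, Onecut1 fused to this repressor can raise unrelated enhancers about 2- to 4-fold, possibly through nonspecific activation, while an enhancerless reporter shows next to nothing. Frogs may differ, but I'd risk inventing a specific link between placode and crest.

I could conclude only that the signal rose. To go further, I'll put an enhancer from another ectodermal cell type, one this factor doesn't govern, into the same vector and check that it reads well above the floor. I'll inject it with each mRNA in every clutch. If it also roughly triples, specificity is unsupported. The crest enhancer qualifies only if its fold change clearly and repeatably exceeds this reference's.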